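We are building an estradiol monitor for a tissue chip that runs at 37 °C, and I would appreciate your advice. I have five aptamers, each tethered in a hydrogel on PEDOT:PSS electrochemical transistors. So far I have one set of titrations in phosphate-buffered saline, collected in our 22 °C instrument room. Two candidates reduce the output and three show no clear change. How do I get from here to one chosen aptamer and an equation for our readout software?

These traces arise because the tethered DNA acts as a charged capacitor. Its capacitance is C = εA/t, for permittivity ε, area A and thickness t, and its charge Q shifts the gate voltage by about Q/C. Estradiol is uncharged, so you see a fall when binding thins the layer, a rise when it thickens it, and nothing when the shape stays the same.

Temperature alters the unbound shape. Your 22 °C data therefore establish neither the best candidate nor its direction at 37 °C, even with a fresh baseline.

1. Take all five aptamers through 18, 21, 25, 30, 35 and 37 °C. The essential condition is 37 °C in chip medium.
2. Let the baseline stabilize each time, then add increasing estradiol concentrations, allowing about 15 minutes per addition. Include triplicates and a strand that cannot bind. Devices vary, so compare amplitudes on the same one.
3. Record the output change S with its sign, and fit S = Smax·c/(K + c) against concentration c at each temperature. The plateau Smax may be negative, and the apparent dissociation constant K may exceed the solution value.
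4. Retain reproducible, dose-dependent responders of either sign. Discard a candidate only if it is silent at every temperature the chip could use. Favor one whose silent window, if any, lies well away from 37 °C.
5. Program c = K·S/(Smax − S), with parameters measured under chip conditions, and flag readings near saturation.
6. Check the gel by nonfaradaic impedance spectroscopy. Capacitance should move opposite to output.
7. Examine silent candidates by titration calorimetry at several temperatures before calling them nonbinders. A binding enthalpy that barely varies with temperature suggests little rearrangement.

Support for reversal comes only from cortisol aptamers on one platform in saline, so measure each sequence in your own medium. Do not convert signal amplitudes into layer thicknesses.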